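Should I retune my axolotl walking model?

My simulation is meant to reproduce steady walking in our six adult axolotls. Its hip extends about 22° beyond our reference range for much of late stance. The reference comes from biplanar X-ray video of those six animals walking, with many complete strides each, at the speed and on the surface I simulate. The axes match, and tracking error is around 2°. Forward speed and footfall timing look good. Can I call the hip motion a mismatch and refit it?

Best answer: Yes, call it a mismatch and refit.

I would hesitate over a gap of that size if your range came from manipulating a handful of dissected joints. Such ranges reflect individual anatomy, mounting and the operator's stopping torque, and an ordinary living stride can fall outside them. Your reference, though, consists of bone poses from the very animals you are modelling, performing the same task. It is already the appropriate standard, so proceed with normal validation.

1. Align simulated and recorded strides at foot contact, and express time as a percentage of the cycle. Check that lift-off lines up too.

2. Plot all three hip rotations through the cycle, showing each animal separately. Look at the endpoints as well as the amplitude, because a model can swing through the correct arc around the wrong mean position.

3. At each phase, calculate the orientation error as arccos((trace(AᵀB) − 1)/2), where A is the simulated rotation matrix and B is a recorded one. This gives a single angle without the distortions of Euler-angle subtraction.

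4. Report that error alongside tracking uncertainty and the variation among strides and animals. A sustained departure of about 22° beyond all the recordings is much too large to blame on 2° of tracking error.

5. Refit the model. Sensible places to look are the hip's neutral angle, its passive stiffness, foot placement and the contribution of trunk bending to stride length. Hold some recordings back from the fitting.

6. Test the revised model against those held-back strides, and confirm that speed and footfall timing are still right.

You can write that the original simulation did not reproduce the hip motion of these animals under the recorded conditions. Whether an axolotl could reach that pose during some other activity is a separate question, and you do not need to answer it to make this correction.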